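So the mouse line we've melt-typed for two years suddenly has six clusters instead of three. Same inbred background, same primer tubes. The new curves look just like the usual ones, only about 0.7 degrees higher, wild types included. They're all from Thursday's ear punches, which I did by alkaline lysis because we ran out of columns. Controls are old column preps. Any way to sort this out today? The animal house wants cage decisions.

Yes, you should be able to settle this today. Almost certainly you have the usual three genotypes in two different buffers. Alkaline lysates carry salt and Tris into the PCR, which can raise the melting temperature, and the wild types moving too points to chemistry rather than a new allele.

1. Reanalyse Thursday's samples on their own, leaving out the column controls. You should get three clusters with the usual spacing. Identify the heterozygotes by shape, then provisionally assign the homozygotes by their usual order. Don't rely on the software's temperature shifting, which can erase the difference between homozygotes.
2. Make matched controls. Take lysis solution without tissue through the same heating and neutralisation, ideally using Thursday's stocks. Add this blank to reactions containing your known column DNAs, replacing water with the same volume that you use of sample lysate. Spare tissue from known mice, lysed the same way, is even better.
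3. Run those with Thursday's samples, the untreated controls and a blank without DNA. If the matched controls move up about 0.7 degrees and land on the new clusters, you have confirmed both the cause and the calls, in roughly two hours.
4. On the same plate, include the lysates diluted 1:10 in water. They should move back towards the column controls, giving you a second check if the buffer match is imperfect.

Send the animal house the calls that agree with the matched controls, and hold any weak or ambiguous animals, especially before culling. The main risk is swapping wild type and homozygous mutant, since 0.7 degrees may be as large as the gap between them. For those, mix the PCR product 1:1 with known wild-type product, heat to 95 °C, cool and melt again, opening tubes away from your setup bench. A homozygous mutant will now look heterozygous, while a wild type won't.

Keep a confirmed lysate of each genotype as controls, and you needn't go back to columns.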